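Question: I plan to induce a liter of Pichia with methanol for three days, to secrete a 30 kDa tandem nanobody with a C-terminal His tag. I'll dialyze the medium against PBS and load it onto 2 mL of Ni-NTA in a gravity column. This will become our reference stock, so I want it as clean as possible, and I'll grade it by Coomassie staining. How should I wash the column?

Best answer: People usually warn that Pichia medium loads poorly onto nickel resin, but your dialysis takes care of that.

I'd think more about your definition of clean, which counts only proteins. Ordinary washes carry away whatever is loose or weakly held. A small molecule attached firmly to your product stays on the column with it, leaves with it, and need not give a band.

After methanol induction, that passenger is often a yellow pigment, probably held by a mixture of hydrophobic, electrostatic and hydrogen-bonding contacts. Neither imidazole nor high salt dislodges it, so you could label a stock "over 90% pure" while it is plainly yellow.

What works on nanobodies, with no noticeable cost in yield, is lauryldimethylamine N-oxide (LDAO). Don't substitute whichever detergent is on the shelf, since Triton X-100 does nothing and Empigen helps only a little.

Make everything in 20 mM Tris, 150 mM NaCl, pH 8.0. For your bed, use 40 mL with 20 mM imidazole, 40 mL (20 column volumes) with 1% LDAO, and 60 mL (30 volumes) of buffer alone. Elute with 300 mM imidazole. Before committing the liter, purify two small samples, omitting LDAO from one, and compare their binding and their spectra at equal protein concentration. You want unchanged binding and nothing detectable between 350 and 500 nm.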